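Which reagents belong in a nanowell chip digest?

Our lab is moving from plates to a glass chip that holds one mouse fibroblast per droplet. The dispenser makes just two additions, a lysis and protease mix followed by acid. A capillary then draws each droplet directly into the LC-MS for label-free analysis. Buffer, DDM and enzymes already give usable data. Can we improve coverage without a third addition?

Best answer: Your spectra come from proteins digested at basic pH with their cysteines unprotected, so oxidized or disulfide-linked peptides escape identification. Include fresh DTT, initially 1 mM, in the first addition. It keeps thiols free until the second, which should promptly lower the pH to about 2. Acidity then holds off reoxidation, making alkylation unnecessary. Keep the chip cold and search cysteine as unmodified, with fixed carbamidomethylation disabled. Experience differs between labs, so compare cysteine and total precursors in droplets with and without DTT, leaving match-between-runs off.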